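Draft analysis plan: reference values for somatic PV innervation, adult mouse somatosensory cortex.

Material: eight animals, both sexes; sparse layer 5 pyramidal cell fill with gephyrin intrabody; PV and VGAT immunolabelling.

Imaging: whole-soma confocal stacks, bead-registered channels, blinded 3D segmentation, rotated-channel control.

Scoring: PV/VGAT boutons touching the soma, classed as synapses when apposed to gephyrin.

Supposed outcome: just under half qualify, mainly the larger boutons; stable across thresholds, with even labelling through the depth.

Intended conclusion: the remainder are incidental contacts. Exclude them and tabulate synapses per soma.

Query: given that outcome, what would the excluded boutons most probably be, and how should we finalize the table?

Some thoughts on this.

To be counted, a synapse must contain gephyrin, bind enough intrabody, and produce a spot distinguishable from the somatic background. Failing any of those steps puts it in the same bin as an incidental contact, so I want to know which kind of bouton is likeliest to end up there.

Bead registration makes channel misalignment unlikely, and even labelling through the depth argues against poor penetration. The rotated control addresses chance overlap among the positives, but says little about missed synapses. Stability across thresholds shows that the visible puncta are well separated from background, yet clusters too faint to detect would stay absent at every usable setting.

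Some excluded boutons could be brushing this soma while synapsing on an unlabelled neighbour. However, these are PV and VGAT positive varicosities on a pyramidal cell body, the characteristic target of basket cells, and ultrastructurally such boutons usually form symmetric synapses. It would be surprising if more than half were passing by. The size bias also fits a detection limit, since smaller boutons tend to have smaller postsynaptic specializations with less scaffold. Moreover, perisomatic GABA-A receptors can cluster with little gephyrin, and an intrabody under expression feedback need not reveal every cluster, although results on how many somatic synapses lack detectable gephyrin are mixed across labs. Size alone cannot settle it, because small objects also include axon fragments.

On balance, I think the excluded boutons are most probably real, smaller inhibitory synapses with little or undetectable gephyrin, mixed with a minority of incidental contacts. I am fairly confident of that direction, though not of the proportion. Dropping them could understate innervation by up to about half.

Finalize the table with all PV/VGAT appositions per soma as the main measure, labelled putative synapses, and the gephyrin-positive subset alongside, summarized by animal. Before calling either a true synapse count, check a sample of the small negative boutons by correlative electron microscopy.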